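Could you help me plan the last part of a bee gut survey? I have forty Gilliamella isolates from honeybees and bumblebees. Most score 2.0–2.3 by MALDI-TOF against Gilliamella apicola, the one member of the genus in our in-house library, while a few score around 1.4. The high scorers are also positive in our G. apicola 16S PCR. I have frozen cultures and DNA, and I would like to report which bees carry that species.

These scores arise from matching peaks of abundant, conserved proteins to whatever references are available. An unlisted sister species can therefore pass while more distant relatives fail, and shared primer sites can make PCR agree. Your high scorers could include several species, which would inflate the apparent host range.

1. Label them "Gilliamella sp." for now, whichever bee they came from.
2. Compare nearly complete 16S sequences with type strains, without treating 97–98% identity as proof of species.
3. Build a bootstrapped maximum-likelihood tree from aligned, concatenated housekeeping genes, such as groEL, recA and gyrB. Include type strains and confirmed isolates, and count only those inside the G. apicola cluster.
4. For uncertain placements, calculate average nucleotide identity both ways against type strains, using the 95–96% boundary. Leave unmatched isolates as "sp."
5. Add the confirmed strains' spectra to your library.

Labs have had mixed experiences, and this error may not affect your genus or instrument. Test that by checking whether the nearest relative separates by score and in a spectral dendrogram before naming further isolates from spectra alone.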